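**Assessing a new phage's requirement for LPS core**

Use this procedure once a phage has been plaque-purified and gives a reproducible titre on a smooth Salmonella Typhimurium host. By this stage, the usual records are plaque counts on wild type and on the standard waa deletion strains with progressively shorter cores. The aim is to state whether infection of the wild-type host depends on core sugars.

1. **Test ΔwaaB, which alters the core but keeps O-antigen.** Main-chain deletions remove O-antigen too and can expose a substitute protein receptor, so their sensitivity cannot exclude a core requirement.
2. **Verify a normal ladder on a silver-stained gel.** Sparse O-antigen could reopen the protein route.
3. **Include complemented ΔwaaB and ΔwaaL.** The first confirms causation, and the second isolates O-antigen loss. Resistance in ΔwaaL makes truncations uninformative.
4. **Divide each titre by its reference titre.** Use wild type for smooth mutants and ΔwaaL for truncations, so that O-antigen status matches.
5. **Assay adsorption even where plaques form.** Plating can hide weak attachment. Start with 0.01 phage per cell for 20 minutes and calculate 1 − (supernatant titre / cell-free control titre).
6. **Limit the claim to the sugar tested.** Resistance reversed by complementation establishes a need for the branch galactose, whereas sensitivity leaves the main chain unresolved.
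7. **Delete candidate proteins in smooth and rough backgrounds.** Evidence for route switching is narrow, so check each phage.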